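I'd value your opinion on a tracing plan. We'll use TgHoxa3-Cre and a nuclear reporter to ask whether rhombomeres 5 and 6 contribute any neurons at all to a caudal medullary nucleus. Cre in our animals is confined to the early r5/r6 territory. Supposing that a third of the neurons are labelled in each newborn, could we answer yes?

You're relying on a tool whose coverage may be incomplete, and that normally shrinks an apparent contribution. Similarly, cells that express only some of their transfected plasmids drag down estimates of output per cell. TgHoxa3-Cre misses caudal r6, unlike MafB-Cre, so some of your unlabelled neurons may well be r6 derivatives.

But that misleads only when you exclude an origin or measure a total. You ask whether there is any contribution, and missed cells could only add to it.

So yes, you could. Go ahead with this line, confirm reporter and neuronal marker in the same cells, and report that r5/r6 contributes neurons to the nucleus.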